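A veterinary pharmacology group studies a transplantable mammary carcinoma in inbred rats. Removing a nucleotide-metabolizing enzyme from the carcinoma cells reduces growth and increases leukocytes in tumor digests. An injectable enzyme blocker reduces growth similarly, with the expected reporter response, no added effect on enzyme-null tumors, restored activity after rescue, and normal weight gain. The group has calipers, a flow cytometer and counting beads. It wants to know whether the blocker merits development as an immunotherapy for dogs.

The customary argument is that the same target and the same growth delay imply the same mechanism. It overlooks that the injection exposes the whole rat. The necessary measurements follow from how each readout arises.

1. Define R as mean tumor volume with an intervention divided by mean volume in its control. In a simple multiplicative model, log R = a + b, where a requires T or B cells and b does not.

2. Notice that matching growth fixes only the sum. The reporter shows pathway inhibition, and null and rescued tumors support target dependence, but neither apportions that sum. Rats can also lose leukocytes while gaining weight.

3. Remove a by repeating both comparisons in compatible Rag2-deficient rats. There, log R = b, so a = log R(intact) − log R(deficient). Test this through the intervention-by-host interaction on log volumes. If R approaches 1, the benefit needs adaptive immunity. If it stays similarly low, it does not, though innate immunity may contribute.

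4. Model leukocyte density as availability times recruitment. If recruitment doubles but availability falls to a quarter, density halves. Review the blocker's other activities, since harm to dividing precursors could reverse the expected direction.

5. Measure that direction. CD45+ cells per milligram equal (CD45+ events / bead events) × beads added / milligrams of tumor represented in the tube. Include subsets, sampling around day five to limit size confounding, then later.

6. If density falls, count cells in blood, spleen and treated null tumors. Losses there point beyond the enzyme in cancer cells.

7. Accept the blocker as a stand-in only if steps 3 and 5 both agree with deletion. Otherwise, keep immune claims to the genetics and try another compound.

In mice, acriflavine can fail both tests against Ago2 deletion, roughly halving leukocytes and working without adaptive immunity. That evidence is narrow and laboratories differ, so these rat measurements must settle the matter.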